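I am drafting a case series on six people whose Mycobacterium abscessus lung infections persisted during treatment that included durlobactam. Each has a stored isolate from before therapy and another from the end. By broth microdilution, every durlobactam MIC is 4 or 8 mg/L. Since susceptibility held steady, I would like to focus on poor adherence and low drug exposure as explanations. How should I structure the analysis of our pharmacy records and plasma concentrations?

An analysis built on those MICs could blame patients for persistence while overlooking resistant bacteria. In laboratory strains, PonA1 loss can lift the durlobactam MIC over sixteenfold on agar with little or no movement in broth.

First retest each pair side by side on 7H10 agar containing doubling concentrations from 1 to at least 128 mg/L, reading at five days. Divide the final MIC by the initial one. Where an increase of at least fourfold recurs in a separate run, analyze reduced susceptibility alongside adherence and exposure, noting that its clinical effect is unproven. Until then, remove the claim that susceptibility held steady.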